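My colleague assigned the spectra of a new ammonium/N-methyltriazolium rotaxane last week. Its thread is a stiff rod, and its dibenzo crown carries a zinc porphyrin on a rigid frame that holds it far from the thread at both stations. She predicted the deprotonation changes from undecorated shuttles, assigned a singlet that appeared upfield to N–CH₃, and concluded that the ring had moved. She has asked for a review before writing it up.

A porphyrin strongly shields protons that lie close above its face, and the effect falls steeply with distance. This matters when a flexible tether lets the protonated rotaxane fold its porphyrin onto the vacant triazolium. Loss of that contact is the likely reason such compounds show a downfield methyl change, around 0.6 ppm, on deprotonation.

In her compound, the stiff rod and rigid frame keep the porphyrin away in both states. There is no contact to lose, so the main new influence on the methyl is shielding by the arriving crown. Undecorated shuttles are the right reference, and her upfield prediction stands.

She should finish with the ordinary checks of ring position. The triazolium C–H should have moved downfield by roughly 1.5 ppm and the neighboring CH₂ by roughly 0.7 ppm, while the CH₂ groups at the former ammonium should have moved upfield by roughly 1.2 ppm. If they have, she can write up the assignment as it is, without a conformer search.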